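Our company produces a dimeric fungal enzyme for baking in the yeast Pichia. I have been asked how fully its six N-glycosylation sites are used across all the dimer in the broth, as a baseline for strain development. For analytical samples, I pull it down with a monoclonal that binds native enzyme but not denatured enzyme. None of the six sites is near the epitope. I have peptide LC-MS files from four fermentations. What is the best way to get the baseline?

You will need a second purification route. Since your monoclonal recognizes only native enzyme, it may be sampling a particular part of the dimer population. That part can carry more glycans at any position, however far from the epitope. The overestimate can reach 20 percentage points or more, so a site that seems empty one time in ten might be empty three times in ten. Four fermentations cannot expose this when all four passed through the same antibody.

1. Fix the target as all secreted dimer. Your existing files would suffice only if the pulled-down enzyme were itself the product.
2. Express the enzyme with a His tag and run at least two separate fermentations. Divide each broth between the antibody and nickel resin, adjusting the buffer for binding. This change in capture is the essential part of the plan.
3. Pass the nickel eluate through size exclusion and pool the dimer, because the tag also brings along free subunits. Verify the pool by native gel, without treating correct size as proof of correct folding.
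4. Use one digestion and LC-MS procedure throughout. Calculate occupancy as glycosylated signal / (glycosylated signal + unglycosylated signal).
5. For each of the six sites, set the gap between routes against the scatter between fermentations. A six-site mean could conceal one badly affected position.
6. Adopt the tag-purified dimer values as the baseline, and record the purification beside every result.

For a further check, isolate dimer from the antibody's unbound fraction. With f as the share of dimer captured, f × bound occupancy + (1 − f) × unbound occupancy should match the overall value.

Until then, describe your numbers as belonging to antibody-bound enzyme, and warn that vacancy in the broth may be considerably greater. Do not adjust them by a set amount. This effect has little documentation across proteins, and it could run the other way if a glycan hinders your antibody. Neither route will reveal enzyme that the yeast degraded before secretion.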